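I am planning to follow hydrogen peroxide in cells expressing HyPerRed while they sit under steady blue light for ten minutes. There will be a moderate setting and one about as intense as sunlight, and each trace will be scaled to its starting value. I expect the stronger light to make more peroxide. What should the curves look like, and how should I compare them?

Expect both curves to stay near 1.0 for about two minutes and then fall, with the stronger light lower. Bleaching can outweigh brightening even while peroxide rises. Evidence for that timing is thin, so check it on your setup.

Image the peroxide-insensitive C199S variant identically at both settings, and scale it to its own baseline. At each time and intensity, calculate R = scaled sensor/mean scaled C199S. Assuming equal bleaching, peroxide appears as the sensor fading less, so compare how far R climbs above 1.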